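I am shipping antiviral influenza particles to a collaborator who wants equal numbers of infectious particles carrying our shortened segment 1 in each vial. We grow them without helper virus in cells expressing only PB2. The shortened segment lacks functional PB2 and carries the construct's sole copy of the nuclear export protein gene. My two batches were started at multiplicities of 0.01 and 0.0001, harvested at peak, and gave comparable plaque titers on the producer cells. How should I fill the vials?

A hasty verdict would reject the 0.0001 batch as depleted of its shortened segment, and you would waste usable material. That concern applies when complementation leaves a segment with no necessary job. Particles without it can then multiply through single infections and inflate the plaque count.

In your construct, that segment is the only source of nuclear export protein, which the cells do not make. A particle that lacks it cannot produce a spreading infection, however sparsely you seed. Plaque formation consequently reports just what your collaborator requested, namely infectious particles carrying that segment.

Fill by plaque titer in the ordinary way. Assay both batches together on the producer line, using replicate dilutions of aliquots that have been frozen and thawed as the shipment will be. Divide the requested plaque-forming units per vial by each batch's mean titer to obtain its fill volume, then top up with the same buffer. Do not read much into small differences, since plaque counts are noisy. Label each vial with its batch, titer and assay cell line, and ship frozen.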